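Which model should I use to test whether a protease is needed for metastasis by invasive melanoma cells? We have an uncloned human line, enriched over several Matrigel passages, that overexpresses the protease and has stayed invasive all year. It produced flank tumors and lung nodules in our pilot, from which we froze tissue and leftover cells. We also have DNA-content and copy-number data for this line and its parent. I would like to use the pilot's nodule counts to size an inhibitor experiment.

Most people would put those counts straight into a power calculation, but that assumes the invasive cells made the nodules. Enrichment can leave plenty of parental-like cells behind without the culture ever losing its phenotype. They may supply almost all the growth in a mouse. Your inhibitor could then fail simply because the cells you meant to target were missing.

Use your frozen material first. Find a DNA-content peak or other heritable feature that separates the selected population from the parent. Protease expression is unsuitable because it can change with the environment. Measure the marked fraction in the leftover inoculum, then in each flank tumor and accessible nodule, excluding mouse cells from the denominator. Check ancestry with an independent copy-number difference, defined on sorted populations, so that chromosome loss is not mistaken for replacement.

If the selected lineage dominates the nodules, go ahead with your calculation. If it is scarce, those counts describe other cells. Purify or clone the selected population, recheck invasion and protease expression, and size the experiment from a new pilot.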